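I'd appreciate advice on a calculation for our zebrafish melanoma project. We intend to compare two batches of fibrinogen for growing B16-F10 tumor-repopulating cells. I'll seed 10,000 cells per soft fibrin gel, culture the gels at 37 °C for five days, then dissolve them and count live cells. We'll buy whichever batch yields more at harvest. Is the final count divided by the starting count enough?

Yes, use that ratio. It becomes misleading for these cells when they are grafted into the yolk of two-day-old zebrafish at 31 °C, where they multiply for three days and then abruptly decline. Other lines can stall or shrink in yolk despite growing well elsewhere. Experience differs across labs, so yolk work calls for a two-site pilot with daily images, plus dexamethasone to prevent the late B16 loss.

Your cells stay in gels from seeding to counting, with no yolk or host involved, and harvest yield is exactly what you want to know.

Set up replicate gels from each batch using the same cell suspension, fibrinogen concentration and medium. On day 5, recover and count the cells in the same way for every gel, then divide each live count by 10,000. A harvest of 80,000 would mean an eightfold expansion. Repeat with independent cultures, compare the average ratios and their spread, and order the batch that reliably gives more cells.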